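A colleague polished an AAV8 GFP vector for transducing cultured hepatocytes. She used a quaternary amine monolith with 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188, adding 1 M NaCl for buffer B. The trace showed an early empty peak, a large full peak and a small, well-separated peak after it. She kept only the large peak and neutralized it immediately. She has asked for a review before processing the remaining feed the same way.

Her pooling is sound, and she can repeat it.

The concern with an AAV8 full peak is that it may conceal capsids whose VP1-unique region is exposed. These carry a normal genome, band with other full particles in CsCl and may transduce less well. They largely merge with the main peak when the running buffers lack magnesium, and it is uncertain whether 2 mM separates them in this serotype.

Both of her buffers already contain 10 mM MgCl₂. The condition that causes the overlap is absent, and the small trailing peak sits where those particles should elute. She has no reason to screen buffers or sacrifice yield by cutting deeper into her product.

The remaining feed can go through the routine procedure.

1. She should prepare the same two buffers and dilute the feed to low conductivity, using buffer A made without magnesium as the diluent.
2. She should equilibrate the monolith in complete A, load at a similar level to the first run, and wash in complete A.
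3. She should elute with a linear gradient to about 250 mM NaCl, keeping her original slope, and then strip the column.
4. She should collect the large full peak between its neighboring valleys. The trailing peak stays out whatever its A260/A280, since it can contain both empty and full particles.
5. She should again neutralize at once, because holding capsids at alkaline pH for days shifts their elution later.
6. She should exchange the pool into storage buffer, measure its genome titer and run her normal transduction assay over several genome doses. A reinjected aliquot should elute at the conductivity where it was collected.

Any potency gain from leaving out the trailing peak is likely to be small and could disappear within assay noise. Similar activity per genome in the feed and pool would therefore be no reason to reject the run.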